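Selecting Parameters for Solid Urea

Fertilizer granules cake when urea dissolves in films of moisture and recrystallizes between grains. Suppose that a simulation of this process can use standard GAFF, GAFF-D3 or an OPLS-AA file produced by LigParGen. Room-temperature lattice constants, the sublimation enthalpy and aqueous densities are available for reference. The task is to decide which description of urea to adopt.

Run every candidate crystal at room temperature and see whether it stays ordered. Use around 5 × 5 × 5 periodic cells, ambient pressure, separate scaling of each axis and no less than 10 ns. Accept experimental packing with equivalent axes varying about a common average. Sustained splitting marks distortion, and immobile disorder marks an amorphous solid.

Include tabulated OPLS-AA as a fourth, distinct force field. LigParGen derives much stronger charges for urea, and these appear to drive it into a dense amorphous state. Standard GAFF, by contrast, keeps the packing and merely leans toward a high-pressure polymorph. A ranking by minimized lattice constants or cohesive energy can miss this difference, so compare energies with the sublimation enthalpy only for ordered survivors.

Next, probe trapping with higher temperatures and another starting polymorph. Finish with solution density, radial distribution functions and diffusion, from dilute to supersaturated, in one water model. Expect tabulated OPLS-AA and GAFF-D3 to do best. That expectation comes from brief simulations of urea alone, so other molecules need their own runs.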